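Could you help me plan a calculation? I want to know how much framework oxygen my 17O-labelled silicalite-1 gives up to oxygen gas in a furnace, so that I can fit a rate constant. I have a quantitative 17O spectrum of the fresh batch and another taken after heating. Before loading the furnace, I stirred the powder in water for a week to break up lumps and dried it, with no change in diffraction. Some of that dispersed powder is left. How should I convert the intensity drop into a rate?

Use the leftover dispersed powder as your baseline. Despite its hydrophobicity, silicalite-1 exchanges framework oxygen with liquid water at room temperature, and diffraction will not show it. Your week of stirring may have removed roughly a third of the label, which would inflate the furnace rate. That estimate is uncertain, so measure dry, weighed portions by short-flip-angle 17O MAS under identical conditions. Calculate the fractional furnace loss as 1 − I(heated)/I(dispersed), using intensities per milligram, and base your fit on that. Break up future batches dry.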